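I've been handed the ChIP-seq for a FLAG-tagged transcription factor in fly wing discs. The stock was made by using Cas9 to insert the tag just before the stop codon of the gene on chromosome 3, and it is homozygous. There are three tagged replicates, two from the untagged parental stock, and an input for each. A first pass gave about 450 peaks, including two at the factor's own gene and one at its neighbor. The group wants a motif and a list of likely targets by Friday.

Peaks around a tagged factor's own gene make me ask how the tag got there. When a factor is expressed from an added BAC or fosmid, the clone's reads align to its native locus and raise coverage across the whole region. Input subtraction can then leave inflated background that an untagged control fails to remove. In that case I would set aside the clone's entire interval and restore peaks only with independent support.

Here, though, Cas9 put the tag into the endogenous gene. No extra genomic segment was added, so the tagged and parental flies have the same number of copies of this gene and its neighbors. There is no clone interval to exclude, and masking the area would only risk discarding real sites. The standard analysis is right.

1. I'll check read quality, align all libraries to the same assembly, and treat duplicates and ambiguous alignments consistently.
2. I'll call peaks in each replicate against its own input and remove the standard blacklisted regions.
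3. I'll drop regions that are also enriched in the parental ChIP, which accounts for whatever the antibody and beads recover without a tag.
4. I'll keep peaks that reproduce across the tagged replicates and inspect a selection in the browser.
5. I'll run motif discovery on windows around the summits and check that the best motif is concentrated near their centers.
6. I'll assign peaks to genes and test functional enrichment, using genes expressed in wing discs as the background.

The three peaks at and beside the factor's gene face the same criteria as all the others. If they pass, they stay, with or without a motif. I'll describe the two at its own gene as candidates for autoregulation, since binding alone doesn't establish an effect on expression. Friday's report will contain the peak table, the motif and the gene list.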